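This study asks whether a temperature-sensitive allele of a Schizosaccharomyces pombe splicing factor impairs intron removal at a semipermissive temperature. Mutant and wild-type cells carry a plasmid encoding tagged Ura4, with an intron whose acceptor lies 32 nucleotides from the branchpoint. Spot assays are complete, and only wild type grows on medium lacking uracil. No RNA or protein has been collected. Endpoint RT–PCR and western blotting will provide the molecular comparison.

Reporters will be chosen separately for each assay. Growth requires less product than band detection, so the existing construct could look almost unspliced in both strains and understate the defect.

Spacings of 12, 16, 21 and 32 nucleotides, with no new acceptor introduced, will be tested in both strains by uracil selection, 5-fluoroorotic acid counterselection, RT–PCR and blotting. The main molecular comparison will use an intermediate construct with wild-type product well above background and clearly reduced mutant product. Growth of both strains will not disqualify it. A weak construct will represent growth, and all constructs will be reported together.

Spliced RNA will also be quantified with an exon-junction primer validated on plasmids containing and lacking the intron. Provided amplification is nearly perfect, abundance will be calculated as 2^(reference Ct − spliced Ct), using a second transcript from the reporter plasmid.

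Each run will include the efficient construct. Where that control works but both strains lack product, the comparison will be recorded as below detection and repeated with a stronger reporter.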